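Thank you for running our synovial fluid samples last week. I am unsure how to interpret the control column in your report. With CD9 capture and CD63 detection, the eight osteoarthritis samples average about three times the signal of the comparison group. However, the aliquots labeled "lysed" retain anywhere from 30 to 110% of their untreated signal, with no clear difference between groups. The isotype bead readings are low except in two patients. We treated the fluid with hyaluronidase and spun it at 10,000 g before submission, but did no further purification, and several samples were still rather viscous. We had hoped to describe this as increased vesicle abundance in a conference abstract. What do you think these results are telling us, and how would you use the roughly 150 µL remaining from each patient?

I wouldn't call this increased vesicle abundance yet. Retaining 30 to 110% could reflect the lysis method or a nonvesicular contribution. Fragments carrying both CD9 and CD63 still count, so Tween-20 or brief sonication may preserve or even raise true vesicle signal. In viscous samples, I also suspect residual hyaluronan hindering mixing and washing. Next is antibody bridging by rheumatoid factor or heterophilic antibodies, particularly in the two patients with high isotype readings.

First, check whether the group difference survives excluding those two. We should also confirm how the aliquots were lysed, and only compare untreated minus lysed signal once that method is validated. Then I would use the remaining fluid as follows, adjusting for assay volume:

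1. Pilot with 30 µL from four samples, covering low retention, high retention, high isotype binding and the comparison group. Repeat the hyaluronidase digestion for 30 to 60 minutes at 37 °C, dilute fourfold and respin at 10,000 g.
2. Compare buffer alone, about 20 minutes of cooled sonication without detergent, 1% Triton X-100 for 30 minutes with thorough mixing, and a heterophilic blocker. Neither disruption method is assured with these markers in synovial fluid, so include reference vesicles in both buffer and fluid. Signal loss only in buffer implicates the matrix, while a drop with blocker suggests bridging.
3. Run three twofold dilutions. If corrected values rise with dilution, work where they level off.
4. Use 50 µL from every patient to repeat the untreated, lysed and isotype measurements under the best conditions, aiming for at least 80 to 90% loss on lysis.
5. Reserve the rest for small size exclusion columns if resistant signal persists. Vesicle signal should elute early and fall with the validated treatment.

Aliquot everything at the first thaw so that both groups have the same freezing history.

If the abstract is due first, you could write: "CD9/CD63 immunoreactivity was approximately threefold higher in osteoarthritis synovial fluid, although its vesicular origin remains to be confirmed."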